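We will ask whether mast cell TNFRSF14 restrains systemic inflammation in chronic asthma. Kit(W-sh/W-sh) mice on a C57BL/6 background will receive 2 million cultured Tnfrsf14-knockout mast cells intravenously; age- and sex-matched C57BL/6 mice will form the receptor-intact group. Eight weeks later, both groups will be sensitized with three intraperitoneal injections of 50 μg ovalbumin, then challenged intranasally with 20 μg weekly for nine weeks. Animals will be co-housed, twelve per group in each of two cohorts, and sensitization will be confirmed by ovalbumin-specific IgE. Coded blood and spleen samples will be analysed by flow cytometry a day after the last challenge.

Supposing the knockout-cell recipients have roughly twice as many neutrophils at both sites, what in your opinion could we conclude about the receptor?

The receptor-intact group consists of ordinary C57BL/6 mice, so the groups differ in their hosts as well as their mast cells. The W-sh inversion disturbs Kit regulation beyond the mast cell lineage, and these mice characteristically have excess neutrophils in blood and spleen, along with expanded splenic myelopoiesis. Supplying mast cells should not be expected to correct this.

That matters here because the host abnormality affects the very cells and sites being measured, pushes in the observed direction, and is large enough to explain a doubling. Only the knockout-cell group carries it. Co-housing, coded samples and a second cohort cannot remove it, so you could well obtain the same result by transferring wild-type mast cells.

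You could therefore draw no conclusion about TNFRSF14 from this difference. Compare W-sh littermates given knockout or wild-type mast cells cultured in parallel, confirm similar engraftment, and count neutrophils before sensitization. Unengrafted W-sh mice would show the host's own contribution. An excess in knockout-cell recipients over wild-type-cell recipients would then support a restraining role.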